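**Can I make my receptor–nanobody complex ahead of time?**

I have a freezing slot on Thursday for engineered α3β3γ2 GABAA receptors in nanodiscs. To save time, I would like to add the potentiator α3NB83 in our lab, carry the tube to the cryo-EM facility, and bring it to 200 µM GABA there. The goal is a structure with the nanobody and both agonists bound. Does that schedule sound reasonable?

**Best answer:** Swap the additions. Preincubate with 200 µM GABA in your lab, and add α3NB83 to 5 to 7 µM at the facility. That gives GABA density at both sites. Your order leaves one site closed with no visible agonist, even though the nanobody covers neither. Blocked entry is the best guess at the cause, but the missing density could also reflect GABA that is present and blurred. When your map arrives, examine the two sites at the same threshold and place GABA only where there is density for it.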